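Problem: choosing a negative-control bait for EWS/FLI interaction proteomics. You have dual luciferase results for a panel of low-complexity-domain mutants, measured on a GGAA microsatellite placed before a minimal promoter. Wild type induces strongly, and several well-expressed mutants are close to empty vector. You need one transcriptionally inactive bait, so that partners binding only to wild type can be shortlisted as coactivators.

These readings cannot yet identify an inactive bait. A mutant that barely drives an isolated repeat can reach wild-type output on the native promoter and retain partial endogenous activity. Such a bait might still bind coactivators, which your subtraction would then discard.

1. Retest the whole panel on about 1.6 kb of native NR0B1 promoter, including its microsatellite and transcription start site, alongside the same repeat alone. Include wild type, empty vector and an EWS-domain deletion at comparable protein levels.

2. For each reporter, divide firefly/Renilla by the empty-vector ratio to obtain F. Calculate (F_mutant − 1)/(F_wild-type − 1), and keep the two scores separate.

3. Shortlist only mutants within the deletion control's replicate range on both. Those active on one are context-dependent and make unsafe negatives.

4. Before mass spectrometry, deplete endogenous EWS/FLI in Ewing sarcoma cells, express the candidate, and compare it with wild-type rescue by RNA sequencing. A single target gene can miss partial function.

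Evidence for this discrepancy is limited and its frequency is unknown. The paired reporters will show whether it affects your panel.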